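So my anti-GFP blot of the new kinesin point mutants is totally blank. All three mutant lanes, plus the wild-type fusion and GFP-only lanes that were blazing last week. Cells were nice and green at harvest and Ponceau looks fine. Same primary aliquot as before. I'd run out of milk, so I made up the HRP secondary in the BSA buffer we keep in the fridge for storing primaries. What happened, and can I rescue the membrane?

The likeliest culprit is sodium azide in that BSA buffer. It's routinely added to stored primaries and it inhibits HRP, which would blank your controls too. Check the label or ask whoever made it. The membrane should be rescuable without stripping, because the primary should still be bound.

1. Wash it in azide-free TBST, three or four times for 10 minutes each.
2. Dilute fresh secondary from the stock at your usual dilution, in TBST with 5% milk or freshly made 3 to 5% BSA. Discard the previous dilution.
3. Incubate for an hour at room temperature.
4. Wash three times for 10 minutes, add fresh ECL and take both short and long exposures.

If the bands are weak, inactive secondary may be occupying the primary. Repeat the primary overnight at 4°C, wash well and add fresh secondary, stripping first only if that fails.

If it stays blank, or the buffer had no azide, add 1 µL of secondary stock to about 100 µL of mixed ECL in the dark. It should glow blue. If it doesn't, try another HRP conjugate to tell whether the secondary or the ECL has died. If it does, check that the secondary matches your primary's species, then reprobe with a new anti-GFP aliquot.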